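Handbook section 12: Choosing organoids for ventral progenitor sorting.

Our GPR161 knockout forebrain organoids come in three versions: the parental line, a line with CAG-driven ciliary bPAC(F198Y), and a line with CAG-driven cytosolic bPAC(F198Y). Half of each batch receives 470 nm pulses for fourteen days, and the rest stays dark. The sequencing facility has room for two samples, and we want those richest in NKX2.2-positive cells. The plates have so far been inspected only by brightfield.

Fourteen days of light on a CAG-driven cyclase means sustained cAMP production, which can dorsalise these organoids from the cytosol as well as the cilium.

1. Choose the parental mutant, lit and dark, because neither carries bPAC.
2. Skip both illuminated bPAC lines. The cytosolic one looks like a negative control, but expect it to lose ventral cells too.
3. Keep dark bPAC cultures as reserves, since residual activity may lower their yield.
4. Stain siblings for NKX2.2 before sorting, because evidence on the size of the loss is thin.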